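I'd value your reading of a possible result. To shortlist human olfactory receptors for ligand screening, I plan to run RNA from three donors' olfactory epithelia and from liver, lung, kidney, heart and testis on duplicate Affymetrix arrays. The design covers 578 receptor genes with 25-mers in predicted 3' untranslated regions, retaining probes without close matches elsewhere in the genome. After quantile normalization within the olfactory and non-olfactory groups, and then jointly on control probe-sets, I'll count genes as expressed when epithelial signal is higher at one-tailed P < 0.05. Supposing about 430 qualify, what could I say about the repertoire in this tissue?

The first thing I'd weigh is cross-hybridization, since olfactory receptors are so alike that one abundant transcript could light up probes for several silent relatives. To change your overall picture, that would have to account for well over a hundred calls. However, the similarity lies mainly in the coding regions, whereas your probes sit in the much more divergent 3' untranslated regions and have been screened against the genome. Sequence-dependent background should also largely cancel when you compare each probe with itself across tissues. A few recent duplicates may be confused, but wholesale false detection is unlikely.

Chance is a small contributor too. At P < 0.05, you would expect about 29 calls if none of the 578 genes were enriched, and fewer when many really are. That is under 7% of your list, although it matters for genes near the cutoff.

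Normalization deserves a quick look, because an offset between the groups would lift many genes together. Your scheme is sensible, since forcing all arrays to share one distribution would erase a real family-wide enrichment. Joining the groups on controls should work provided those controls behave comparably across tissues, which you can check by seeing that their differences centre on zero at both low and high intensities.

You could therefore say that roughly three quarters of the receptor genes surveyed show evidence of expression in human olfactory epithelium, above the level in your reference tissues. That is a sound shortlist, best ranked by effect size and consistency across donors. The remaining 150 or so are not shown to be silent, since a receptor may occupy few neurons, use a different 3' end from the predicted one, or also be expressed in a reference tissue. Transcription does not establish a working receptor, so confirm an intact reading frame before cloning each candidate for ligand screening.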